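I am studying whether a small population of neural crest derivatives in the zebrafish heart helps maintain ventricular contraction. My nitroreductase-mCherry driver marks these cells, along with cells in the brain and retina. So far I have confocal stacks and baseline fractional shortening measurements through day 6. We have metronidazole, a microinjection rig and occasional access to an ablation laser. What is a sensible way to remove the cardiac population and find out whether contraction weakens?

Deliver the metronidazole by injection into the caudal vein. Adding it to the water would expose every population your driver marks, and weak contraction could then reflect brain injury.

The vein drains to the heart, which lets the route provide selectivity that your promoter lacks. Averaging the dose over the body suggests a dilution of roughly a hundredfold, but the heart receives the bolus before that mixing is complete. Likewise, the drug can enter nervous tissue without arriving in a lethal amount. This first-pass explanation is plausible but unmeasured, and support comes from one glial driver in young larvae, so validate it in your line as follows.

1. Cross in a nuclear reporter so that you can count surviving cells.
2. Inject drug or matched vehicle between days 3 and 5. Pilot several doses, given once or daily, and keep the lowest exposure that depletes the cardiac population.
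3. Image heart and retina on day 6 with fixed settings. Subtract background from mCherry and calculate loss for each organ as 1 − treated mean / vehicle mean. Aim for a clear cardiac drop with little retinal change, and lower the dose if both decline.
4. Begin with about eight larvae per group for the cardiac effect. To demonstrate sparing, estimate group size as 16 × (standard deviation / smallest important difference)², and require the retinal confidence interval to exclude a loss you would find unacceptable.
5. Examine the brain directly, along with the spinal cord and gut if they are labeled. An intact retina cannot guarantee their survival.
6. Measure fractional shortening, then repeat the measurement in separate larvae after laser ablation of the same cardiac cells, with its own control.

If both treatments weaken contraction similarly, drug toxicity and brain damage become unlikely explanations.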